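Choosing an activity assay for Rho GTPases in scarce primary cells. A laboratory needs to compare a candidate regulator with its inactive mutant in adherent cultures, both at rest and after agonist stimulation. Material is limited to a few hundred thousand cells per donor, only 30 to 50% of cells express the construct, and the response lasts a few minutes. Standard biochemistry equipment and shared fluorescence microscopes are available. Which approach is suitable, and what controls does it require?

Live imaging of a Rho biosensor is the best fit, because it needs few cells, scores only those expressing the construct, and follows each from rest through a brief response. Lysate assays dilute the effect with untransfected cells: at 40% expression, even complete inhibition lowers the signal by only 40%.

For RhoA, use a FRET sensor such as RhoA2G with an mCherry-tagged regulator, or the equivalent sensor for Rac1 or Cdc42. A widefield microscope with CFP/YFP FRET filters and a heated stage is usually sufficient. Plate 10,000 to 20,000 cells per well in coated eight-well glass chambers, image 24 to 48 hours after transfection, and first reduce serum for 2 to 4 hours if tolerated. Record every 10 to 15 seconds for 3 minutes before agonist and 10 minutes afterward, adding it gently as a warm 2x solution to limit focus drift.

Compare wild type, inactive mutant and tag alone at matched, modest expression, checking that the mutant localizes normally. The mutant can act as a dominant negative, so the tag alone is the true baseline. Include vehicle addition, a known activator such as thrombin or LPA, and cell-permeable C3 transferase to inhibit Rho. A nonresponsive sensor exposes ratio artifacts, and single-color samples reveal bleed-through.

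Report background-subtracted resting ratios as well as peak and integrated responses, since normalizing each cell to its baseline hides resting differences. Aim for 20 to 30 cells per condition from at least three donors, treating donors as the replicates. Work out the settings in a cell line first.

Without FRET optics, the dTomato-2xrGBD relocation sensor works on a confocal with a compatible regulator tag, although it is less suited to comparing resting activity. If your candidate is an adhesion-associated GAP, especially in endothelium, prefer this sensor with total internal reflection fluorescence (TIRF) imaging. Such a GAP can block Rho activation at the basal membrane without lowering the cellular total, so lysates and probably whole-cell FRET can miss it.

If cotransfection fails, raise expression above about 80% by viral transduction and measure total activity by G-LISA, which needs roughly 10 to 25 µg of protein per well. Conventional pull-downs usually need 300 µg or more per sample, which rules them out here.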